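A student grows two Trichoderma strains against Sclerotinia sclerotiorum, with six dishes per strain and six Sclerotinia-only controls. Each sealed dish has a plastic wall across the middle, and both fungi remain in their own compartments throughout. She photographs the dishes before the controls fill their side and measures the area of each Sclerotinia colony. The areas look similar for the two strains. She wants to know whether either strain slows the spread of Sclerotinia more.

**1. How do these colony areas arise?**

Sclerotinia spreads over its own agar while sharing air with Trichoderma, whose volatile compounds may slow it. Each photograph records how far the colony has advanced.

**2. When do photographs of paired fungi mislead, and does that apply here?**

They can mislead when surface coverage stands in for how heavily one fungus has colonized another. Trichoderma may creep underneath a colony or grow more thickly over the same area. That calls for harvesting the entire host colony and counting Trichoderma DNA copies by absolute qPCR with specific primers. Here, however, the fungi stayed on opposite sides of a wall. There is no invasion to miss, and the photographs show the spread she is asking about.

**3. How should she analyse her data?**

She should use the areas she has. For each dish, percent inhibition is 100 × (1 − colony area/mean control area). She can then compare strains with dishes as replicates, reporting the difference and its confidence interval to show how large an effect remains plausible.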